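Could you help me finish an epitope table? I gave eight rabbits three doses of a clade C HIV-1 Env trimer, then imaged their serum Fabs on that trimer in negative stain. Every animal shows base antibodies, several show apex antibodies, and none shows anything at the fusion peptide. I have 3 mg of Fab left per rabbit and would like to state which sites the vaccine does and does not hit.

Mapping on the immunogen alone is standard, but it can miss antibodies, especially at conserved gp41 sites, even when every rabbit agrees. Pick a related, native-like trimer they never received that binds their sera in ELISA. For all eight, incubate 0.5–1 mg Fab overnight with 15 µg of each trimer in separate tubes, purify by size exclusion, and collect similar particle counts. Keep the immunogen, since the relative may miss apex responses. Tabulate every site seen on either trimer, and label the rest "not detected with these probes."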